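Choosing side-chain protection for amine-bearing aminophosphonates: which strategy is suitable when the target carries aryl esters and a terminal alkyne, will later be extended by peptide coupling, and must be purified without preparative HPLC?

For lysine-like side chains, use an azide, since aminopentanal condenses poorly under Lewis acid catalysis with one or two Boc groups. Condense 5-azidopentanal (potentially explosive, so never distil it), and after coupling release the amine with polymer-supported triphenylphosphine in wet THF. This spares the esters and alkyne, and the resin filters off.

For anilines and piperidines, use Boc. It survives peptide coupling and comes off with TFA/DCM (1:1, 30 minutes). Either way, purify the last protected intermediate thoroughly on silica, so that the final salt needs only trituration with cold ether.

Pair Boc with alpha Cbz, hydrogenolysed before introducing the alkyne, or with trityl (removed by dilute acid) if the alkyne comes earlier. Hydrogenolysis also reduces azides, so pair those with an acid-labile group.

Phthalimide survives hot acetic acid condensation, but hydrazine can attack the esters. Avoid Fmoc, whose basic removal also threatens them, and side-chain Cbz, whose removal by hydrogen or HBr endangers the alkyne.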